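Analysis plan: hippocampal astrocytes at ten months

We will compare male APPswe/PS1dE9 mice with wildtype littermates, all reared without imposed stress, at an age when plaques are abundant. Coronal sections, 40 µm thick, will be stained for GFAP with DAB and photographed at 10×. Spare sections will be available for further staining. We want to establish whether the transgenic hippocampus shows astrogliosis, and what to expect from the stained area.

Coverage values arise by counting every pixel that passes a threshold, so gains in one place can be cancelled by losses in another. In mice like ours, the hippocampal total can fall below wildtype while coverage by large clusters rises. GFAP loss away from plaques might explain the fall, as might stronger wildtype staining through chance or processing. Findings vary between labs, and totals more often rise in APP/PS1 mice, so we will establish each measure's direction ourselves.

1. We will stain both genotypes together and code the slides for blind analysis.
2. We will sample 7–8 sections per mouse between bregma −1.34 and −3.80 mm, tracing the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare.
3. We will apply a single cohort-wide threshold to 8-bit images. Total coverage is 100 × positive area ÷ region area.
4. We will remove objects below 1400 µm² from that same mask with ImageJ's Analyze Particles. Clustered coverage is 100 × remaining area ÷ region area. This is the essential step, because it exposes increases that the total misses.
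5. Each animal will contribute one value per measure and region, and our statistics will allow for the extra comparisons.
6. We will rerun the analysis at three nearby thresholds and at cutoffs of 700, 1400 and 2800 µm². If a direction changes, we will overlay masks on the originals and try correcting segmentation or staining before interpreting it.
7. Because wildtype signal also survives the filter, we will co-stain for amyloid before describing clusters as plaque-associated.

A clear rise in the total will suffice to show gliosis. If neither measure differs, we will verify plaque burden and sample size before declaring it absent. If clustered coverage rises consistently while the total is level or lower, we will report both as evidence of focal astrogliosis.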